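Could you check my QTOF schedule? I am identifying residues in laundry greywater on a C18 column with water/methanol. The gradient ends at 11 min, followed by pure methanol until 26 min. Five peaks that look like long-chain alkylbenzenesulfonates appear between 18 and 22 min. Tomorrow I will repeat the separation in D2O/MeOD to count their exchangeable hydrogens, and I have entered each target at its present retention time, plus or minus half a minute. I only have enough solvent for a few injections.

Open all five windows at 9 min and keep them open past their normal times. In D2O/MeOD, surfactants with a polar head and long apolar tail that normally elute during the methanol hold can arrive up to about 10 min earlier, so your schedule could miss every one. Look first at 11–14 min for sharper, bunched peaks, and widen your matching windows equally. Keep the late end, because some peaks stay put. Evidence comes from one column type, so run a late surfactant standard in both eluents before narrowing anything.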